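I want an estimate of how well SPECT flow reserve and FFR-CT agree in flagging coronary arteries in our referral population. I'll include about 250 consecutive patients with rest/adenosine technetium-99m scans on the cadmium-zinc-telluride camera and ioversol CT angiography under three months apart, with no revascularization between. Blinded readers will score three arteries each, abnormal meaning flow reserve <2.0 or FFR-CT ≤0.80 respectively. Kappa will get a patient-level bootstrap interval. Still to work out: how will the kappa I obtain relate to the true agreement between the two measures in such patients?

If I imagine this kappa turning out wrong despite blinding and a sound bootstrap, I first look at how patients came to have both scans. People often get a second test because the first was equivocal or surprising, while those with clearly severe disease may go straight to revascularization. No reading control can see that selection, and it could shift kappa appreciably relative to all chest pain patients. But the target here is patients referred for both tests, and consecutive inclusion samples them directly. Selection limits how far the result travels without biasing it for that group. I'd still report how many scans were unanalyzable, since heavy calcification or motion can prevent FFR-CT.

Next I wonder whether the two tests describe the same artery in the same state. Standard SPECT territories can misassign the inferolateral wall, and disease could change between scans. To move kappa much, either would have to flip a substantial share of classifications. Progression within three months without revascularization should flip few, and territory mismatch affects a minority of vessels and is part of how the tests compare in practice.

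Finally, flow reserve reflects microvascular and diffuse disease as well as focal narrowing, whereas FFR-CT models epicardial pressure loss. They will often disagree, especially near the cutoffs. That could make kappa low, but it is real disagreement between the measures, which is exactly what is being estimated.

So I expect the kappa to be an approximately unbiased estimate of the true agreement in such patients at these thresholds, differing mainly by sampling error. With about 750 arteries clustered in 250 patients, my rough estimate of the 95% interval is plus or minus 0.08 to 0.10, wider if abnormal vessels are rare. The patient-level bootstrap handles that clustering properly. Agreement may well be only slight to fair, and I'd believe that result.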